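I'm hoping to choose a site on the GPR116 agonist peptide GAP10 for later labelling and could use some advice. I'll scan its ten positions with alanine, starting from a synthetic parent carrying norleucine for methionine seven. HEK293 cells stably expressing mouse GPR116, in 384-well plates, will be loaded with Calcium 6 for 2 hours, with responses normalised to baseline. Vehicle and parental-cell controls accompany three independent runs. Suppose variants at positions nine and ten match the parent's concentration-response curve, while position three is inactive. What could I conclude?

I'm picturing what the dye reports: a rise in cytosolic calcium, which GPR116 produces through Gq/11. An addition artefact or an endogenous receptor could also raise it, but those would appear in the vehicle or parental-cell wells. If positions nine and ten were essential, I'd expect their variants to give right-shifted or flattened curves.

My first worry is whether norleucine makes the parent a poor stand-in, since methionine seven belongs to the hydrophobic motif that engages the receptor. However, norleucine is close in size and hydrophobicity, and the parent evidently activates the receptor. Every variant is compared against that same background. To mislead me, the swap would have to change which residues matter, and a modest potency shift is much likelier.

I also wonder whether calcium amplification could hide a weakened agonist. It could at one saturating dose, but with spare receptors, reduced efficacy generally shifts the curve rightwards. Matching whole curves makes a substantial hidden loss unlikely.

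I'd conclude that the native side chains at nine and ten are dispensable for activation in this assay, while the one at three, the conserved phenylalanine, is critical and should be left alone. The scan doesn't say whether losing it impairs binding or the activation that follows. I'd try labelling at position ten first, through a short spacer, with nine as the fallback and the N-terminus left free. Because a label is much bulkier than alanine, I'd then compare the finished conjugate's curve with the parent's.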